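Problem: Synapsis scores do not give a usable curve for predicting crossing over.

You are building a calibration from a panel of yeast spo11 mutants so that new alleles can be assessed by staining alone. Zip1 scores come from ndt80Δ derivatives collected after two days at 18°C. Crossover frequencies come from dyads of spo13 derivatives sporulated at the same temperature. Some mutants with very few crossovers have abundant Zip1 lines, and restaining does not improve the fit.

Only the strains used for staining lack NDT80, so the two axes describe prophases of very different lengths. During days of arrest, certain severe mutants build synaptonemal complex in most nuclei, probably because breaks continue to form. Other mutants barely respond. Neither rescaling to wild type nor dropping outliers repairs this allele-specific distortion.

Remedy: Replace the cytology before fitting anything.

1. Sporulate isogenic NDT80 diploids at 18°C, with no other prophase block.
2. Find each strain's peak of Red1 staining and synapsis by time course. A slow background may need around 30 hours at this temperature.
3. Examine Zip1 in 100 or more Red1-positive nuclei. Search more slides if these are sparse.
4. Divide the number with at least two Zip1 lines by the number examined, and verify the allele order at nearby times.
5. Refit against the dyad data. Do not substitute fully viable tetrads, which can roughly double apparent crossing over in severe mutants.

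Expect synapsis to track crossing over only roughly, and score every new allele by this same unarrested procedure.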